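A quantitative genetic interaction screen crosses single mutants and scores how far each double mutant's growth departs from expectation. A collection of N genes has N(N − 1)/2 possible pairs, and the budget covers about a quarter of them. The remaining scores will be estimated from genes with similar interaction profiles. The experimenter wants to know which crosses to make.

Genes with related functions tend to interact alike, but recognizing this requires partners measured against both.

Scatter measurements at coverage f, and each partner is measured against both genes with probability f². Two genes therefore share about Nf² partners. Equalizing measurements per gene does not raise that average.

Instead, cross m randomly chosen genes against everything, including each other. This costs m(N − m) + m(m − 1)/2 pairs. The unmeasured fraction is approximately (1 − m/N)². Setting that equal to 1 − f gives

m ≈ N(1 − √(1 − f)).

With 600 genes at quarter coverage, this panel supplies about 80 shared partners, against 38 from scattering. Steadier neighbor rankings are the likely, though unproven, reason panels can impute better.

So, at 50% coverage or less, choose the largest affordable panel after reserving random outside pairs for validation. At 60% or more, scatter. These boundaries are approximate and evidence is mixed, so mask a comparable dense map both ways if you have one. Correlate your predictions with the reserved scores, keeping those out of all similarities and features.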